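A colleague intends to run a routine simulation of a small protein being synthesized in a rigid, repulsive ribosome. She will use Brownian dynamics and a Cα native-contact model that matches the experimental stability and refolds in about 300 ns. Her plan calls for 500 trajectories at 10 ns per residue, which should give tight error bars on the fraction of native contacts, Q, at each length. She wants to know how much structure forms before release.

Run about 50 trajectories at 100 ns per residue instead. The total synthesis time is the same, and this is the appropriate default for a small Cα chain with that refolding time.

The trouble with 10 ns is systematic. A chain grown too quickly in the tunnel shows artificially high Q during synthesis, although intuition says that less time should mean less folding. Even a protein that folds only after release can appear to gain structure on the ribosome. Averaging 500 such trajectories would put narrow error bars around an inflated curve, and the inflation would fall on the very quantity she wants to report.

Her stability calibration is right and should stay as it is. If she later wants faster growth, or changes the friction, tunnel or insertion method, she should compare mean Q at each length with about five runs at a tenfold longer interval, slowing down until the two agree within sampling uncertainty.

The plan should go ahead with a tenth as many trajectories, each grown ten times more slowly.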